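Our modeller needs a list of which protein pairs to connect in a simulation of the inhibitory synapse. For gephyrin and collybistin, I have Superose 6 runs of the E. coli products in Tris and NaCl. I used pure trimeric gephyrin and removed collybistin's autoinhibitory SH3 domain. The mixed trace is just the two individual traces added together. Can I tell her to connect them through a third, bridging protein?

Hold off on the bridge. Weak complexes can separate during a run, and SH3 removal alone will not stabilize one with trimers. Go back to your gephyrin purification for the higher oligomers at roughly 1.2 MDa. Set up four collybistin mixtures, using either gephyrin pool with or without solubilized Folch brain lipids, at about 17 µM per component. Also run each protein alone with lipid. Expect co-elution in the void for every mixture except your original one, with higher oligomers plus lipid strongest. If that holds, have her model direct assembly that depends on oligomeric state and lipid.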